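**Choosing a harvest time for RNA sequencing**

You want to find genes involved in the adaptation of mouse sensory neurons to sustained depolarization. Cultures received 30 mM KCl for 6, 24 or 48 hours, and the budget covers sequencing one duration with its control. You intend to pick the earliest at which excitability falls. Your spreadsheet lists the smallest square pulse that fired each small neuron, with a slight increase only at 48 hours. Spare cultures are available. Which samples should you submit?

Measure excitability more fully before choosing. The spreadsheet shows only whether a cell can produce one spike to a sudden input, which it may manage despite losing sodium current, probably because the pulse arrives faster than the channels inactivate. Adaptation could be established well before 48 hours, and a late harvest could miss the transcripts you want.

1. For each duration, patch treated cells and controls of equal culture age within an hour of washout. Note resting potential and input resistance, then hold at −60 mV.
2. Deliver current ramps lasting 1 s, increasing the peak by 10 pA until firing is reliable or you reach 1 nA. This is the most important addition, because a gradual rise gives inactivation time to act. Keep the duration constant, and confirm that most controls fire below the limit.
3. In the same cells, find step rheobase, the smallest effective 1 s square pulse, in 10 pA increments.
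4. Count spikes at one, two, three and four times that value. Groups may separate only at the top.
5. Compare the fractions firing to ramps with Fisher's exact test. Compare ramp rheobase with failures censored at 1 nA, then among responders alone. A cell that fails on ramps but spikes to steps is valid data, and discarding it makes an affected time point look more normal.
6. Classify step responses as single, repetitive or delayed (at least 100 ms latency at rheobase), and measure the first spike's half-width and fall time.
7. At your preferred duration, check for reversal after 24 hours in normal medium against equally old controls.

Submit the earliest duration with a clear rise in ramp rheobase, ideally supported by fewer ramp responders and less repetitive firing. A day can be enough, but the onset is not well established, so let your own recordings decide.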